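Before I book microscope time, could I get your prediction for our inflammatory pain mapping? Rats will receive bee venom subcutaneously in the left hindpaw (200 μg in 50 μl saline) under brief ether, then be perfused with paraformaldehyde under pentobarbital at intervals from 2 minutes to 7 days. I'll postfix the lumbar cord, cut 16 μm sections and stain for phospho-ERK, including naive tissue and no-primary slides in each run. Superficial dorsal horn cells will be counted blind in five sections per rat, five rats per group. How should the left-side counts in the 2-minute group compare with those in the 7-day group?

Phospho-ERK staining works as a pain marker when a strong C-fibre barrage reaches dorsal horn neurons and the tissue is fixed before the phosphate is removed, as with capsaicin or formalin in the rat paw. Bee venom has the properties this relies on. Melittin excites nociceptors almost immediately, and ERK phosphorylation needs no new protein synthesis, so it appears within a minute or two, unlike c-Fos. Reaching fixation will add a little time, but that should leave you within the early peak. Brief ether and terminal pentobarbital are unlikely to suppress such strong input.

Handling, needle puncture and 50 μl of fluid could themselves activate ERK at 2 minutes. To account for your result, though, that brief mechanical stimulus would have to rival the sustained firing caused by 200 μg of venom. I would expect it to label only a few cells. A saline group at 2 minutes would measure that contribution, which naive tissue cannot, but it should not change the comparison.

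The method also tends to treat labelled cells as recently activated neurons, whereas glia can contribute at later times. That matters especially after nerve injury, where the drive persists. After a single venom injection, spontaneous pain subsides in roughly an hour or two and hypersensitivity over a few days, so residual glial staining at day 7 is unlikely to approach the early neuronal count in the superficial laminae.

I expect your left-side counts to be clearly higher at 2 minutes than at 7 days, by severalfold as a rough estimate. The early cells should be mostly neurons clustered in medial laminae I and II of L4 to L5, with few on the right, while the 7-day counts should be at or near naive levels. Keep the interval from injection to fixative short and consistent, and go ahead and book the microscope.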